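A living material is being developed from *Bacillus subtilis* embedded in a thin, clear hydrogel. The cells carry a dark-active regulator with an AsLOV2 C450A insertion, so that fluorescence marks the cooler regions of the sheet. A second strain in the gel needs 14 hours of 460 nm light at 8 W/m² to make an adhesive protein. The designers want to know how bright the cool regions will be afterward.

They should plan for the cool regions to be dim. C450A tolerates a short spell of room light, but under hours of blue light it can adopt the lit state despite its missing cysteine. Irradiance times duration gives 8 W/m² × 50,400 s, or about 400 kJ/m², which is enough to silence comparable hybrids in *E. coli*. Behavior in *Bacillus* is uncertain, so they should compare lit and shielded gels at the same measured temperature, alongside an insert-free regulator. If only the illuminated hybrid loses its signal, temperature mapping needs a separate period in darkness.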